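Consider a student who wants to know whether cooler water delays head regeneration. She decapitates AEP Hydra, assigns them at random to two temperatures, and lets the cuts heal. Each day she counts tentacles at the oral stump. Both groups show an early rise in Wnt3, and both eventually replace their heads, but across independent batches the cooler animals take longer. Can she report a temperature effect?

A hasty verdict would wrongly discard her result because she used AEP. That concern belongs to ectopic heads induced by prolonged wounds, where Basel and 105 respond and AEP does not, although all three activate Wnt genes. But look at where her heads grow. They replace the original at the oral stump. This is normal regeneration, which AEP performs perfectly well. She should compare time to tentacle appearance between temperatures, account for batch, and report the delay with its uncertainty.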